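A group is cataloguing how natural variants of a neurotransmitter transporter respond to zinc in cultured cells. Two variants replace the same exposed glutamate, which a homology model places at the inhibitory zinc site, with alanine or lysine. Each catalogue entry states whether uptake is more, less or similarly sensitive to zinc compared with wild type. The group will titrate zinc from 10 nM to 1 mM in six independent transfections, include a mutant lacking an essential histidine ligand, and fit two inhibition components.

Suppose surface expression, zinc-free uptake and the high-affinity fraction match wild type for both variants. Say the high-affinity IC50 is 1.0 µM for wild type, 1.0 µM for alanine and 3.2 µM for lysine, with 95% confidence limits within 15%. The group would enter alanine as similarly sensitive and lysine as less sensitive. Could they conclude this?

A threefold shift is modest, so I want it to stand clear of the uncertainty. Taking the least favourable ends of the confidence limits, lysine could be as low as 2.7 µM and wild type as high as 1.15 µM, which still leaves more than a twofold difference across six independent transfections. The same arithmetic puts alanine between about 0.74 and 1.35 times wild type. That is narrow enough to count as positive evidence of similarity.

An IC50 can mislead if a variant reaches the surface poorly or transports differently, but surface expression and zinc-free uptake both match. A two-component fit can also trade the size of one component against its midpoint. Here the high-affinity fraction is unchanged, the titration extends at least a hundredfold to either side of these values, and the histidine mutant provides a reference for inhibition that does not depend on the site.

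Is the zinc added the same as the zinc available to the transporter? Probably not exactly, since buffer components and cells bind some, so the absolute values may overstate the free concentration. But that binding is common to all three constructs in the same assay, and with equal expression I see no reason for the lysine wells to remove three times as much. It could alter the numbers somewhat without changing their order.

It is curious that removing the glutamate's charge does nothing while reversing it matters. If this residue were an essential zinc ligand, I would expect alanine to weaken inhibition too. A nearby, dispensable glutamate would fit both results, with lysine repelling the zinc ion or disturbing the site. I cannot establish that mechanism from these data and a homology model, but the entries do not depend on it. They report only how uptake responds to zinc, which is what was measured.

I am confident that the group can enter alanine as similarly sensitive and lysine as less sensitive, by about threefold in this assay, with no further experiments.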